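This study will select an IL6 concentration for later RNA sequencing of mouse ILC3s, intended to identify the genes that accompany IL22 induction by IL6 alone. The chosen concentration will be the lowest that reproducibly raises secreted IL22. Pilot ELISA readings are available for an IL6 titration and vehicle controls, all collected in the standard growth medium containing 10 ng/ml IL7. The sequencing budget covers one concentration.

The pilot will not determine the dose. IL7 may make a weak IL6 dose effective without raising control IL22, so baseline subtraction could select a concentration that does little alone. Sequencing in that medium would then attribute jointly induced genes to IL6. Because the synergy is established only in one lymphoma line, we will first measure it here.

Washed cells will receive 0, 1, 10 or 50 ng/ml IL6, or 10 ng/ml IL23 as a positive control, each with and without maintenance IL7. IL22 and viable counts will be recorded at 24 hours in independent preparations.

We will calculate each dose's gain over the control with matching IL7, both per well and per viable cell. The gain with IL7 minus the gain without it will estimate the interaction. Dose selection will use only the IL7-free gains, provided those cells stay viable and respond to IL23, and sequencing will use the same conditions.

If withdrawal is not tolerated, we will repeat the titration at the lowest sustaining IL7 concentration and label both dose and gene list as conditional on IL7. Earlier priming remains a limitation either way.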